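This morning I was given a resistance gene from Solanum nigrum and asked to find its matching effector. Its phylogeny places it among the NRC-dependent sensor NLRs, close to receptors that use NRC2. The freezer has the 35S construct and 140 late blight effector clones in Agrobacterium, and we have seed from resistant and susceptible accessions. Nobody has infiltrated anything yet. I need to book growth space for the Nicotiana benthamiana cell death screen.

My first thought is to order only wild type, since it comes with helpers. But a foreign sensor can activate those helpers with no effector around, and I would get 140 meaningless positives. I cannot count on a gentler promoter to rescue that. I will sow nrc2/3/4 plants too, and clone the S. nigrum NRCs and their N. benthamiana equivalents under 35S.

The first infiltration will be the sensor by itself in both genotypes. Nobody knows how common this mismatch is or why it happens, so I need my own pilot. If the sensor proves quiet and functional in wild type, I can screen there. If it kills wild type and spares the knockout, I keep the gene and change the helpers. That has to happen in the knockout, where the resident ones are gone.

Next I will try each helper with and without the sensor, beginning with S. nigrum NRC2. Coming from the same species does not make a pairing quiet, so I need to see both patches stay green. I also need that helper to give death with a known compatible sensor and effector, to prove it works.

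Can I shrink the library? If our accessions tolerate agroinfiltration, I will screen them first and keep effectors that kill only resistant plants. That would also keep me close to the shortlist scale at which helper replacement is established. Co-expression with the sensor in susceptible S. nigrum is my fallback.

Every knockout test spot then gets sensor, chosen helper and one effector, starting at OD600 0.2 and scored at three days. Sensor plus helper must stay healthy, and the known pair plus helper must die. I will repeat each hit with an unrelated sensor and the same helper, expecting no death.

Even several clean hits would show only recognition. To claim resistance, I will need to infect stable transformants.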